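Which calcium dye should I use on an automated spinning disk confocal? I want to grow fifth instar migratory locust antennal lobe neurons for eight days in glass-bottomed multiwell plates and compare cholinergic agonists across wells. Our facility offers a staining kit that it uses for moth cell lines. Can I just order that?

A confocal trace reports calcium only through working dye in the cytosol, and several common AM ester dyes yield hardly any useful signal there in cultured migratory locust neurons. Even with excellent optics, the moth kit could make an effective agonist appear inactive.

Order Cal-520 AM, which loads these cells well. Use 8 µM for 90 minutes at 30 °C in L15 containing 10 mM HEPES, pH 7.3. Program a last addition of the ionophore calcimycin at 5 µM, with calcium present, and compare agonists only across wells that clearly respond to it.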